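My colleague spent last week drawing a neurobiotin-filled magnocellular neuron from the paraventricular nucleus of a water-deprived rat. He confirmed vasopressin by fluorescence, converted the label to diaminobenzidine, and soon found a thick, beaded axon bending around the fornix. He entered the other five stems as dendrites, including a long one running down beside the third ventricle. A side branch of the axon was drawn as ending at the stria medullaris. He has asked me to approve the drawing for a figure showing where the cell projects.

I would hold the figure, because five stems became dendrites only by elimination. This cell type can send out several axon-like processes, and the long periventricular stem could be one heading toward the suprachiasmatic nucleus.

He should remove the labels, verify each origin through focus at 100×, including origins on proximal dendrites, and follow every process to its tip. Any that passes the fornix and turns toward the median eminence is a main axon, and branches from it are collaterals. An independent process also counts as axon-like if it keeps its caliber over a long distance, divides extensively into fine beaded strands, or showed vesicular glutamate transporter 2 during fluorescence imaging. Short beaded twigs on dendrites stay unclassified.

The ending at the stria medullaris also needs another look, since label can vanish in myelinated tracts and return. He should search onward to the lateral habenula and draw any gap as inferred.

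The legend should give minimum counts for each class, with and without the twigs. Few such cells have been described, so his may still prove to have one axon.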